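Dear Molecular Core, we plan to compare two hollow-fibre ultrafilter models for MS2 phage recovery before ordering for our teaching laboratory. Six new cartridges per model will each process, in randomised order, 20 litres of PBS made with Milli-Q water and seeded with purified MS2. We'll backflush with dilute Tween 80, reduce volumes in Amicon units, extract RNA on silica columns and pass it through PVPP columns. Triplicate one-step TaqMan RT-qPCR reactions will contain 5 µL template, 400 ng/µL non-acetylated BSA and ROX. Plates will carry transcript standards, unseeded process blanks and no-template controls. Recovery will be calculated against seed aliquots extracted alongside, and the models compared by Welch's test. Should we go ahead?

Your comparison needs the phage to be retained, recovered and measured without a downstream step hiding differences between cartridges. MS2 is roughly 27 nm across and 3.6 megadaltons, far above usual ultrafilter and Amicon cut-offs of tens to about a hundred kilodaltons, so passage through intact membranes should be small. Adsorption to new fibres could be appreciable in protein-free buffer, but that loss, and how well backflushing reverses it, is part of the performance you want to compare.

Concentrating 20 litres to about a millilitre could enrich retained inhibitors roughly twenty-thousandfold. However, PBS made with Milli-Q water supplies essentially no humic material, and its salts pass through the membranes. Tween 80 could accumulate in the Amicon units because its micelles are partly retained. For example, 250 mL at 0.01 percent contains roughly 25 mg, giving at most a few percent in a millilitre. Silica binding and washing should remove nearly all of that nonionic detergent, and both models receive the same solution.

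The PVPP columns and BSA have little to do in such clean samples, but neither is likely to mislead. Any proportional RNA loss during extraction and cleanup should also affect the seed aliquots and largely cancel. Amicon losses will not cancel, so your percentages describe the whole workflow, but they should affect both models similarly.

Column saturation is also unlikely. Even ten billion MS2 genomes weigh only about 20 ng, against a capacity of tens of micrograms. At the other extreme, a modest seed of ten million copies would leave thousands per reaction at one percent overall recovery. Free RNA could inflate the seed value, but purified phage limits this, and both models share that denominator.

I would go ahead as planned. I am fairly confident that none of these risks would distort the ranking of the two models for MS2 genome recovery from clean buffer.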